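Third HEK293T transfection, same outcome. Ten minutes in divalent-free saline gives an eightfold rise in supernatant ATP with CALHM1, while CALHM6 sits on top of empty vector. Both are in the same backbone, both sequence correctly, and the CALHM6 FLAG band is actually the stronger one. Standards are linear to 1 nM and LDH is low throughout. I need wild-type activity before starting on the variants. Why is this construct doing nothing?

Your construct is probably fine. Brief divalent removal gates CALHM1, but gives no detectable ATP release with CALHM6, even when it is well expressed. Your controls show that the assay works, so I wouldn't run a fourth identical transfection.

The likely reason is that the protein isn't at the surface. CALHM6 sits largely in intracellular compartments, moving to contact sites in activated macrophages, and a strong FLAG band only reports total expression.

For wild-type activity, I'd move to mouse macrophages, comparing wild-type cells with knockouts, with and without re-expression. Give resting cells 50 µg/ml poly(I:C) and 100 ng/ml LPS in normal calcium-containing medium, with 1 mM ARL67156 throughout to slow ATP breakdown. Collect after three hours without changing the medium, and subtract inhibitor-only controls. Confirm that your wild-type construct rescues release before comparing variants. This may not transfer to HEK293T cells, which lack TLR4 and may lack a partner or signal that CALHM6 needs.

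Meanwhile, do surface biotinylation on your HEK293T cells, with CALHM1 alongside and a cytosolic protein as the negative control. FLAG staining with a membrane marker gives a quicker first look, but permeabilise the cells if the tag is on the cytoplasmic C terminus.

If it is inside, that is probably normal, though three- to fivefold less DNA and an untagged version will check for artefacts. The tag could also impair gating, particularly at the N terminus, which contributes to the pore in this family. If yours is there, move it to the C terminus regardless.

If it reaches the surface, try divalent-free saline with about 120 mM potassium replacing sodium to add depolarisation, sampling at 2, 10 and 30 minutes against matched standards. Whole-cell patch clamp is more decisive, because a channel can carry ions without releasing measurable ATP. Oocyte recordings with a collaborator are another route, since CALHM6 reaches the surface there. I'd also include E119R, a non-conducting mutant of mouse CALHM6, as a negative control, after checking the equivalent residue in yours. Keep measuring LDH, since open channels can kill cells.

The variants needn't wait for wild-type activity. You can compare their total and surface expression now and screen for increased ATP release. You just can't call a silent variant loss-of-function until you have an active reference.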